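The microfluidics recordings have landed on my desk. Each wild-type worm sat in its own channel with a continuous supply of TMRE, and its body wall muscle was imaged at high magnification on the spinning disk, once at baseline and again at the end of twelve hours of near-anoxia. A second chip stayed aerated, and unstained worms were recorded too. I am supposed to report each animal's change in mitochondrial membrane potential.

Pairing handles differences between worms, but it can't cancel something that appears only in the second image. By then hypoxia will probably have produced mitochondrial protein aggregates, and TMRE lights those up. A flat before-and-after ratio could mean that new puncta have made up for fading mitochondria.

I therefore need to separate the two at both time points. I'll work on unsaturated, background-subtracted single planes and outline mitochondria loosely enough to keep faint ones. One spot detector, with size, roundness and local contrast set from blinded hand markings, will run on everything. Its hits, padded by roughly one resolution width, come out of the outlines. Then I'll divide each worm's final median by its baseline median and normalize to the aerated chip. Spot counts and the fraction of area removed will be separate results.

I don't know how large the distortion is, so I'll calculate the ratios both ways. Baseline masks should be nearly untouched. I'll also ask for an FCCP perfusion to test the retained signal, and an aggregate reporter run, since fragmented mitochondria could fool my detector.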